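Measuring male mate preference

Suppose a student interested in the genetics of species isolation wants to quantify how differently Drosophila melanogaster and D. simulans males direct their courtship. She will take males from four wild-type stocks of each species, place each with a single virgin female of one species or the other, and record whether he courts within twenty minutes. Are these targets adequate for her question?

They are. Pure-species females can conceal a preference shift in hybrid males that carry a simulans X and just one piece of the melanogaster X, since even shifted males may reject melanogaster females. This student's males, however, belong to the parent species themselves, whose difference shows up with pure-species targets. Breeding hybrid females is unnecessary. She should run all four species pairings on the same days, calculate the fraction courting each target for every stock, and compare that contrast between species, treating stocks as replicates.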